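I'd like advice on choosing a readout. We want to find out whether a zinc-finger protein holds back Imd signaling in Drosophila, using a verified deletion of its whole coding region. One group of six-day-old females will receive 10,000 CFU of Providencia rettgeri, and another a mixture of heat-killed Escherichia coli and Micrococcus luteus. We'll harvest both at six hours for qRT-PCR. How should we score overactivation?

Residual protein often explains a missing phenotype, but a complete deletion rules that out.

I would focus on your asking the same question under two different stimuli. A marker reports excess signaling only if it can still rise and is governed by the branch that has been released. Both properties can change with how the system is provoked. Your live infection might exhaust a transcript's range, and your mixture might bring it under Toll control. Either could yield a false negative, or suggest that your protein acts in only one challenge.

For P. rettgeri, score Attacin D (AttD). At this dose and time it depends on Imd alone and can expose the loss of negative regulators that leave Diptericins wholly unchanged. Maximal Diptericin induction is a plausible but untested explanation.

Don't carry that choice over to the mixture. There AttD draws on both Imd and Toll, and can miss the loss of Pickle, which represses transcription driven by Relish alone. Inject the mixture into Relish and spätzle mutants, and look for a candidate whose induction disappears in the former and remains in the latter.

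Not all labs obtain the same pattern, so run a pirk mutant with each challenge and confirm that your chosen transcript exceeds wild type. Include unchallenged flies of each genotype, and calculate 2^(−ΔΔCt) against wild type given the same injection.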